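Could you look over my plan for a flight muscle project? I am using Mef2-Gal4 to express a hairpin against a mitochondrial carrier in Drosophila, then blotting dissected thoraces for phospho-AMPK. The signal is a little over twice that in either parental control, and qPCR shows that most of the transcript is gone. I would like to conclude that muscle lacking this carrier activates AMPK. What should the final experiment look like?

Your final experiment needs flies whose muscles express an irrelevant hairpin. Neither parent is running RNAi, so your present comparison changes two things together: the carrier is lost, and a hairpin is expressed.

In fly neurons, driving even a hairpin with no target can raise head phospho-AMPK roughly two- to threefold. The evidence for that is narrow, the mechanism is unsettled, and it may not apply to muscle. You can find out for your own tissue as follows.

1. Cross Mef2-Gal4 to a luciferase or GFP hairpin line. Match your carrier line's background, vector, hairpin type and insertion site as closely as possible. This is the cross that matters most, and an empty landing site cannot replace it.
2. Drive two or three hairpins against genes with no expected connection to AMPK, to see how much lines vary. Keep the driver-only and undriven genotypes too.
3. Raise everything together and collect independent batches of thoraces. Run the genotypes on shared gels, probing for phospho-AMPK, total AMPK and a loading control.
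4. Divide the normalized non-targeting signal by the driver-only signal. This estimates what hairpin expression alone does in muscle.
5. Divide the carrier knockdown signal by the non-targeting signal. Test that contrast directly, and report it with a confidence interval as the carrier's effect.

If the knockdown falls among the control hairpins, the blot does not support a specific role for the carrier, although it cannot rule one out. If it stands clearly above them, confirm it with a mutant or muscle-specific CRISPR.

Your qPCR establishes that the transcript fell, but it cannot tell you why phosphorylation rose. A second carrier hairpin would leave the same question open, because both could share any general response to RNAi.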